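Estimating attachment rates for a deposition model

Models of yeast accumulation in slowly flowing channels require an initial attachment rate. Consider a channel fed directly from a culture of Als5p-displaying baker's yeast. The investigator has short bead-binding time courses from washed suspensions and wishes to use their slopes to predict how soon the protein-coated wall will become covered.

Those slopes would probably predict coverage too early. Als5p is activated by force, and one centrifugation with gentle resuspension can leave initial binding nearly twice its culture value. Instead, grow the yeast in buffered medium, pipette it slowly into the assay without pelleting or vortexing, and fit only the first ten minutes at a fixed shaking speed. The bias is not well established across conditions, so avoid applying a standard correction. Rehearse any essential buffer exchange using the culture's own medium, and adopt it only if binding matches that of never-centrifuged cells.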